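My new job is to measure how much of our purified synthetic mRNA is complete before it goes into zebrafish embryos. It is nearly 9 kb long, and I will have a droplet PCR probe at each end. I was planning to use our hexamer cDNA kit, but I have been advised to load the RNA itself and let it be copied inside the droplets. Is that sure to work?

With hexamer cDNA, I could lose half or more of my intact count and throw away good RNA. So yes, one-step is the right choice: with two targets on synthetic RNA this long, it can come close to electrophoresis. It isn't guaranteed, since labs get different results and either route can make whole molecules look broken. I'll first run a dilute, nearly intact reference with my probe spacing, Poisson-correcting for accidental double positives. A large shortfall against electrophoresis means rechecking the reference, then revising the workflow. Agreement means I use one-step for the injection stocks.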